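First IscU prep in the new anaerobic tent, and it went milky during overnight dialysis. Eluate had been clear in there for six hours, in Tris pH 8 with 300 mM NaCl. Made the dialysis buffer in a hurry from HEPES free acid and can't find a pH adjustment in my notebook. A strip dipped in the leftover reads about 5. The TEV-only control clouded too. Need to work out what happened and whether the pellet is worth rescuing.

The dialysis buffer was almost certainly never adjusted. HEPES free acid gives a pH near 5, which would overwhelm the Tris overnight and is close to the isoelectric point of many bacterial IscUs. TEV also tolerates acid poorly, which fits the control. Confirm with a meter, and check that the NaCl went in.

The pellet deserves one quick rescue attempt:

1. Spin cold and run both fractions on a gel to see where IscU is and whether it was cleaved. Exchange any useful supernatant into pH 8 buffer now.
2. Gently resuspend the pellet at about 1 mg/mL in anaerobic 50 mM Tris pH 8, 300 mM NaCl and 5 mM DTT. Leave it cold for an hour or two, then spin again.
3. Keep what dissolves if it runs as monomer or dimer by gel filtration. Assume any cluster is lost, and add fresh TEV if needed.

If it stays insoluble, start again. Refolding from 6 M guanidine with DTT is reasonable if cells are scarce, but fresh protein is safer for quantitative work.

Next time, dialyze against 50 mM HEPES adjusted to pH 7.5 to 8 with NaOH, 300 mM NaCl and 1 mM DTT. Make it a day or two ahead so it can deoxygenate, and check the pH just before the bag goes in.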